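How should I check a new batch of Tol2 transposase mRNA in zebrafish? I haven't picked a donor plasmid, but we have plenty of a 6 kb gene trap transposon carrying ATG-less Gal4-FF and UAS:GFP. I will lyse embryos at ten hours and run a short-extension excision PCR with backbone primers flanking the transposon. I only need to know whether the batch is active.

Best answer: Uncut plasmid won't mimic excision, because its product would be over 6 kb longer.

Your donor does rely on a weakened activator made in small amounts, and that matters whenever success is scored by a signal that must reach a visible level. In fluorescence screens, Gal4-FF fusions can give no lines, probably for this reason, so Gal4-VP16 is the default there. Your readout, however, is rejoined DNA. Transposase cuts at the transposon ends however poorly the encoded activator works, so dim embryos cannot change your answer.

Use the plasmid you have. Inject about 25 pg with and without 25 pg of mRNA, and amplify as planned. A short band appearing only with mRNA shows that the batch is active.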